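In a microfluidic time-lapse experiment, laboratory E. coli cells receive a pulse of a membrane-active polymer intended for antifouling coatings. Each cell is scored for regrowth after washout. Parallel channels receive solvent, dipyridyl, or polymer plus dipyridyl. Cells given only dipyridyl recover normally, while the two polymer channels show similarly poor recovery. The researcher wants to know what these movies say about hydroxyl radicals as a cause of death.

Define killing at chelator dose d as K(d) = log10(fraction regrowing with solvent / fraction regrowing with polymer). As a bookkeeping model, write K(d) = M + R(d) + H(d), where M is radical-independent killing, R is radical killing, and H is other harm from the combination.

Subtracting the chelator-free case gives K(d) − K(0) = R(d) − R(0) + H(d). A zero difference establishes R(0) = 0 only if R(d) and H(d) are both zero. The dipyridyl-only channel tests neither term, because it lacks polymer. With membrane-active agents, otherwise harmless dipyridyl can increase radical signal, DNA breaks and death. It protects against others, so check this polymer directly.

Image hydroxyphenyl fluorescein, an imperfect proxy for R, in solvent and polymer channels at 0, 250 and 500 µM dipyridyl, using no-dye controls and three independent cultures. Falling signal and K suggest a contribution. Baseline signal with persistent K suggests radicals are dispensable. Persistent signal settles nothing.

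Finally, repeat without chelator under verified anoxia. Undiminished K then shows that reactive oxygen is not required.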